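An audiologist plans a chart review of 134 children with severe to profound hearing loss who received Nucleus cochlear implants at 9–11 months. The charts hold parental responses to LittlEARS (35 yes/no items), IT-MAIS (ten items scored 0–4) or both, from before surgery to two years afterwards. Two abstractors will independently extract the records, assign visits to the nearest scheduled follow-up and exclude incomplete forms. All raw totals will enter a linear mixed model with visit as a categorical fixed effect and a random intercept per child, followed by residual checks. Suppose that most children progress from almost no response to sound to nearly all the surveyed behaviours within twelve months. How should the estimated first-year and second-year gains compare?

LittlEARS and IT-MAIS both ask parents about a limited set of early auditory behaviours, such as noticing sounds and responding to a name. Totals rise as these behaviours appear and stop at 35 and 40, respectively. With visit treated as categorical, the model estimates a separate mean at each follow-up, so it can follow a steep rise and a plateau. Children who go from almost none of the behaviours to nearly all will gain roughly 30 to 35 points in the first year, leaving only a few available for the second.

Pooling totals with different maxima could create apparent change if the mix of questionnaires shifts between visits. However, both scales start at zero, and even a complete switch near the ceiling would move the mean by only about five points. That could blur a small second-year change, but it cannot close a gap of roughly 25 to 30 points between the two annual gains. Either questionnaire alone would give the same pattern.

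The estimated first-year gain should therefore be much larger, covering most of the scale, while the second-year gain should be small or near zero. The plateau means that the children have already acquired nearly everything these questionnaires ask about, and their listening and language may well continue to develop.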